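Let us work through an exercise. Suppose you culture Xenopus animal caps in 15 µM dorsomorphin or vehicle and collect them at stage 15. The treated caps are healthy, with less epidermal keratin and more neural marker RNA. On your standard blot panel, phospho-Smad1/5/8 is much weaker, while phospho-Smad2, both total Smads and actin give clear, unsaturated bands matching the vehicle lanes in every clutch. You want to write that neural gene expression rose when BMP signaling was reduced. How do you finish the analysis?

Ask first when that interpretation would mislead. Reagents used against BMP can also suppress Activin/Nodal signaling through Smad2. Truncated type II BMP receptor can do so while BMP blockade is still partial, and dorsomorphin can do so at around 30 µM. Since losing both pathways favors retinal fate in caps, BMP can receive too much credit. In that situation you titrate downward, let Smad2 suppression set the ceiling, and accept that there may be no selective dose.

Now look at our panel. Phospho-Smad2 is readily detectable and has not moved. The second pathway is intact at this dose, so we can proceed with the ordinary analysis.

First, measure the bands and subtract background. Second, divide each phospho-Smad signal by actin in the same lane. Third, divide the treated ratio by the vehicle ratio from the same clutch. That gives the fraction of activity remaining in each pathway. The steady total Smads tell you that the change lies in phosphorylation. Fourth, normalize keratin and the neural transcripts to a stable reference gene, again comparing siblings. Fifth, plot each clutch as one biological replicate, and show the whole blot panel beside the graph.

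Then write your sentence as planned, giving the concentration and how much BMP activity remained. You have no reason to run another dose series or to relabel the treatment as dual inhibition.

Keep the claim to the conditions you tested. The dose boundaries rest on little evidence, and laboratories have had mixed results, so check that Smad2 band whenever you change the dose or reagent. Keep it to frog caps, too. In adherent human embryonic stem cells, sustained blockade of both pathways can repress eye-field genes, so anyone making retina there should compare cultures with and without Activin/Nodal inhibition. For the caps in front of us, the straightforward reading stands.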